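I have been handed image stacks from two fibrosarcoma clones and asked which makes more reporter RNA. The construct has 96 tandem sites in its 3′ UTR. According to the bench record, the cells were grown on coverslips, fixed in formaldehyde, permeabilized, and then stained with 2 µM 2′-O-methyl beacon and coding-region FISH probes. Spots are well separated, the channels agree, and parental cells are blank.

Rejecting these counts as inflated by the 2 µM probe would be a mistake. I would worry if that dose had been electroporated into living cells, where such beacons can increase mRNA and protein despite good FISH agreement. That would call for the lowest plateau dose and a separate expression check. Here, though, the cells were fixed before they met the beacon, so it could not have changed how much RNA they made or degraded. I will count spots per cell in three dimensions with consistent settings and compare the clones as usual.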